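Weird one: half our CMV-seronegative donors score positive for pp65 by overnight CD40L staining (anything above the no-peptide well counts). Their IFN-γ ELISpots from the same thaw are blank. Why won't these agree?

Your positivity rule is the likeliest culprit. With no true response, the peptide well will exceed the no-peptide well about half the time by chance, which is just what you're seeing. I'd believe the serology and ELISpots, and work through it in this order.

1. Plot peptide minus background for the seronegative donors. Scatter centred on zero means noise, whereas a consistent upward shift suggests something in the peptide wells.

2. Rescore with a proper threshold. A reasonable start is three times background, at least 0.02% net, at least 20 positive events and a significant one-sided Fisher's exact test on the counts (false discovery rate 0.01). Check this against known seronegative and seropositive donors, then fix it for future runs.

3. If there is an upward shift, match the DMSO concentration in the control well. If it persists, compare an irrelevant pool and a fresh pp65 lot.

4. On the next run, use duplicates, collect at least 100,000 CD4s per well, and gate CD40L together with CD69 to reduce background. Call responders on cells making IFN-γ, TNF or IL-2, since overnight CD40L alone can pick up non-specific activation that survives subtraction. This varies between labs, so check which readout better separates your known donors.

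One or two donors may remain reproducibly positive, because CD40L also detects cells that don't make IFN-γ. Before counting those as responders, repeat the serology and test another CMV antigen, such as IE-1 or gB.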